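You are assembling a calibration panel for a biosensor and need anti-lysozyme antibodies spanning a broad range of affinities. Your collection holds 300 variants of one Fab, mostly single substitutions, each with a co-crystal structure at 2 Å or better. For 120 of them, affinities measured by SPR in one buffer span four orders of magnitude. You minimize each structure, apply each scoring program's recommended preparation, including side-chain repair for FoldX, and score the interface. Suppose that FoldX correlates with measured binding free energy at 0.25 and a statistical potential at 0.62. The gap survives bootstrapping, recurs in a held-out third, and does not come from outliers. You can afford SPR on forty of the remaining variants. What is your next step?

The panel needs antibodies with well-measured affinities over a wide range, and I already have 120 covering four orders of magnitude. The scores only have to help me choose forty of the other 180 to extend or fill out that range. The natural move is to use the statistical potential, since its advantage survives resampling, a held-out set and the outlier check.

If those forty came back bunched together, what would most likely explain it? The potential might mainly count contacts, recognizing large deletions at a few hot spots while distinguishing little else. A held-out third sharing those positions would reproduce the correlation, yet the ranking could fail on substitutions elsewhere. That requires the unmeasured variants to differ systematically from the measured ones, though, and nothing here suggests they do. They share a parent, an antigen and a standard of structural quality.

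I also wonder whether preparation handicapped FoldX. Minimization and repair can move side chains that good density had already placed correctly, and a detailed energy function should suffer more from that than a coarse one. This would matter if I were judging which program is intrinsically better. It doesn't undo the potential's performance on structures prepared exactly as the remaining ones will be, so I see no need to settle it first.

Buffer differences can't explain the result, because there was only one buffer. A correlation of 0.62 does leave considerable error for individual variants, but every panel member will carry a measured affinity. A poor prediction costs me one SPR slot without corrupting the calibration.

I would score the remaining 180 with the statistical potential, keeping preparation unchanged, and measure forty across the predicted range, favoring the extremes and wherever my existing affinities are sparse. Using the same SPR conditions, I can then assemble the panel from all 160. I'm confident of broad coverage, though less sure of finding anything tighter than my current best binder.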